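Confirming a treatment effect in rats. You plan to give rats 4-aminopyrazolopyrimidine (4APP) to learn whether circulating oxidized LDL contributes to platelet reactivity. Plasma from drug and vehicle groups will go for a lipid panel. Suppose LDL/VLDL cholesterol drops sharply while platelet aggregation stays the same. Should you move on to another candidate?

Total oxidized LDL is the product of LDL concentration and oxidation per unit of LDL, and a lipid panel tracks only the first factor. In wild-type C57BL/6 mice, two days of 4APP halves LDL/VLDL cholesterol, but their isolated LDL is nearly twice as oxidized per unit of protein. By inference, the total hardly moves. That offset isn't established in rats, so check your animals before interpreting the platelet result.

1. Collect plasma from both groups with antioxidant protection.
2. Use an assay that captures apolipoprotein B (apoB) and detects oxidized phospholipids with the E06 antibody.
3. Load equal volumes, diluted equally into the linear range. Saturated capture reports only oxidation per particle.
4. Compare drug with vehicle per volume of plasma, without dividing by apoB.

Try this signal first as your criterion for depletion. If it drops clearly less than cholesterol does, the lipid panel overstates how much oxidized LDL you removed. Keep oxidized LDL on the candidate list as long as cholesterol is your only evidence that it fell.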